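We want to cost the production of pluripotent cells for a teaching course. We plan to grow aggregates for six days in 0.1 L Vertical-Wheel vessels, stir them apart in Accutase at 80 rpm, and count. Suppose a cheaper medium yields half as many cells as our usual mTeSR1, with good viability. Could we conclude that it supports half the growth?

**Best answer:** Your count comes after a step that some material may not survive. When survival differs between groups, processing masquerades as biology. Geneticists meet this when they keep only sites read in nearly every genome: variable sites fail most often, so diversity looks too low.

Here, burst cells never reach the counter, so you could reject a medium that grows them well. After a medium switch, stirred harvests can lose 30–70% while viability stays above 80%.

Before settling, withdraw 3 mL of suspended culture, pellet it, and digest in 1 mL Accutase for the same time, flicking occasionally. Judge growth from that count, scaled to the culture volume. If the vessel delivers far fewer cells, the harvest is failing, probably through shear.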